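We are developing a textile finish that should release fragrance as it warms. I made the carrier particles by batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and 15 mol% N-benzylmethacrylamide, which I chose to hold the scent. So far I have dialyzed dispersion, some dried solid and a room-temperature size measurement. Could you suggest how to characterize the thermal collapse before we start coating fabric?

The usual approach is to assume that the faster methacrylamide forms a core under a VCL shell and go straight to a temperature ramp. Its flaw is that the shell may never form. Short-spacer pyrazole methacrylamides at your loading can give uniform, unresponsive particles with virtually no VCL. Your monomer also has a hydrophobic group near the backbone, but neither the behavior nor the threshold necessarily carries over, so test it.

Start with proton NMR of weighed solid in deuterated chloroform. Add a known amount of a standard that avoids your aromatic signals, such as 1,3,5-trimethoxybenzene, and allow for residual chloroform. Divide the comonomer's integral per proton by the standard's, then multiply by the standard's moles. Convert that amount to grams, subtract it from the sample mass, and divide by 139.2 to approximate VCL moles.

Then size the particles at 20 and 50 °C. An unchanged diameter together with missing poly(VCL) peaks points to exclusion, while rising size and polydispersity suggest aggregation.

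If VCL is scarce, try a lower loading, a long-spacer methacrylate, or comonomer addition about three minutes after initiation. Verify composition again before coating.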